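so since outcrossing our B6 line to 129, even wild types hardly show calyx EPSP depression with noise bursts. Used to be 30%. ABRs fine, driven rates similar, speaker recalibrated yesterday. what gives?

My best bet is spontaneous firing. Calyces in 129 × B6 hybrids can fire about twice as fast in silence as those in B6, so they are probably already depressed before the burst starts. That would leave ABRs and driven rates looking normal while removing most of the additional depression during sound.

Check this in your existing recordings by plotting depression against spontaneous rate for both backgrounds. If they fall on one curve, with hybrids at the high end, you have your explanation. EPSPs should also be largest after the longest spontaneous pauses. Compare cells at matched spontaneous rates, or use rate as a covariate, and look separately at those below about 20 Hz, which have the most room to depress. Leave several seconds of silence between bursts.

If quiet hybrid cells also fail to depress, suspect lower release probability, from background or age. Match ages and anaesthesia, then plot EPSP size against the preceding interval, since facilitation at short intervals can hide depression. Paired-pulse ratios and trains in slices at about 1.2 mM calcium would test for an intrinsic difference.

To exclude drift in the rig or analysis, run an old B6 file through today's code and interleave a few pure B6 mice. If they have lost the effect too, check for new background noise in the booth.

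If background is responsible and you need the old range, return to your B6 stock or backcross to C57BL/6J, using littermate controls throughout. Marker-assisted selection gets you there in about five generations. Record at 30 to 60 days and keep checking ABRs, since B6 mice lose high-frequency hearing with age.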